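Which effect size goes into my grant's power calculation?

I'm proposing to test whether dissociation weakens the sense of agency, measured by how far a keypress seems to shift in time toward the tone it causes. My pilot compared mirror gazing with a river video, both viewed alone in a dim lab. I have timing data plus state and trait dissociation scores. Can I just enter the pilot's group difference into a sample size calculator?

People who watch nature footage alone in dim light tend to become mildly dissociated, with depersonalization/derealization (DPDR) rising among average and high trait scorers. Your pilot difference may therefore understate the effect you want to fund.

First, model DPDR as condition × time × trait with a participant random effect, and look at the river group's change across trait levels. Then pilot a control that reads a neutral factual article for the same time under the same lighting. Verify that its DPDR holds steady. Increased absorption is expected even with reading.

Base the grant on mirror versus reading. For 80% power at a two-sided alpha of .05, use:

n per group ≈ 16 / d²

Here d is the timing difference divided by its pooled standard deviation. A video control might cost you around half the gap, which would quadruple the required sample.

Don't simply double your pilot effect, though. That fraction is very uncertain, and evidence for the timing effect is modest. Budget for a small effect, and include an agency questionnaire too.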